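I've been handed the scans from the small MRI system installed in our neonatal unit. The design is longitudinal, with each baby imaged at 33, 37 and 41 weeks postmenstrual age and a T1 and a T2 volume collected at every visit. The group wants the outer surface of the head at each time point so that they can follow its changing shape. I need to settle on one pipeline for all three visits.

I should threshold the T1 and compare it with T1-only FSL Betsurf. Adding T2 to Betsurf can nearly double mean scalp error and more than double the 95th percentile, and none of these ages is safe. Thresholding tends to match T1-only Betsurf on average, with much smaller worst errors.

I'll maximise w0 × w1 × (m0 − m1)², using the voxel fractions (w) and mean intensities (m) on either side of the threshold, then fill the mask in three planes and take its boundary. Evidence across scanners is thin, so I'll check tail errors against hand tracings from each visit.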